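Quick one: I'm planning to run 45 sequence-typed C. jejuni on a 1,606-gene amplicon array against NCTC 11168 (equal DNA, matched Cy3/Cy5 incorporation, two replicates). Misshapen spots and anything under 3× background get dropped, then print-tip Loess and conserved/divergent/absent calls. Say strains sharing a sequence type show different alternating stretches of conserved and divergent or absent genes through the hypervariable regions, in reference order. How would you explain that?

My first thought is that print-tip Loess comes from expression arrays, where most spots in each tip group are unchanged and the changes are roughly balanced. Here the changes are mostly one-sided, because a test strain can lack reference genes, and those spots also have lower average intensity. The curve could bend towards them and turn some absent calls into divergent or conserved ones. But roughly four-fifths or more of these genes should be conserved in a typical C. jejuni strain, giving a robust fit a substantial anchor. To invent whole stretches, the error would also have to follow chromosome order, favour known hypervariable regions and differ reproducibly between strains. I would expect it mainly to move borderline calls.

I also wonder about the background filter. An absent gene should be dim in the test channel, so requiring both channels to pass would discard real absences. I would apply the threshold to the reference channel and keep dropped spots as missing data. Even so, this would mainly leave gaps, and would not make a block hybridise strongly in one strain and weakly in its relative.

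That leaves the biology, which fits well. Sequence type reflects only seven housekeeping fragments. C. jejuni is naturally transformable and recombines frequently, and its lipooligosaccharide, capsule, flagellar glycosylation and restriction-modification regions can change while those seven alleles stay the same.

I would read the patterns as real mosaicism within sequence types, most likely produced by horizontal exchange and homologous recombination of genes or cassettes, together with gene loss. Multi-gene blocks are the strongest evidence. I would describe them relative to NCTC 11168, since an absent call can mean replacement by a sequence too different to hybridise, and reference order does not establish a strain's actual gene order or the number of recombination events.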